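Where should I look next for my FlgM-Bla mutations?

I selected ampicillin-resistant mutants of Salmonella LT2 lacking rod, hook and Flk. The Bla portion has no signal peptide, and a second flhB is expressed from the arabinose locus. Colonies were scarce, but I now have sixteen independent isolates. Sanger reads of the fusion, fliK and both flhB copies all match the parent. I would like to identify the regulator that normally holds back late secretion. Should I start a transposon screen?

Collections like yours arise because the extra flhB hides the frequent recessive mutants, leaving much rarer ways of getting Bla into the periplasm. Two of these need no new regulator, and your sequencing covered neither.

One is a prl mutation in secY, which allows Sec to accept proteins without signal peptides. Knock out fliP in all sixteen first. Anything still resistant is bypassing the flagellum, so read its secY, and check that no upstream deletion has joined the flgA signal peptide to your reporter. Sec mutants could be around half, but the evidence for that fraction is limited, and the knockouts will give you your own.

The other is a weakened flagellar pore. In isolates that become sensitive, go back to the original stock and sequence fliQ, then fliP and fliR. Such defects are thought to delay FliK in transit, letting it flip FlhB with no rod or hook present. Confirm that resistance disappears when you delete fliK and, separately, when you put flk back.

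Hold off on transposons, which would mostly miss these subtle changes in proteins that must keep working.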